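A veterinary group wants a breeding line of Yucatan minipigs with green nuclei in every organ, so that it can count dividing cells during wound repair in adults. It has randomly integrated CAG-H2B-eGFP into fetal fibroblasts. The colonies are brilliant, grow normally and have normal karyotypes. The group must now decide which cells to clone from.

**Do these checks establish safety?**
No. Pigs carrying this construct can look normal at birth, then develop severe neurodegeneration at three to five months. Excess histone fusion is the probable, though unproven, cause.

**Which cells should be cloned instead?**
Use Cas9 to insert promoterless IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving actin's coding sequence and polyadenylation signal. Choose heterozygous colonies. Expect about half the brightness, which is ample, and healthy breeders.

**When can the herd expand?**
Expand once founders and offspring have kept a normal gait well beyond five months.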